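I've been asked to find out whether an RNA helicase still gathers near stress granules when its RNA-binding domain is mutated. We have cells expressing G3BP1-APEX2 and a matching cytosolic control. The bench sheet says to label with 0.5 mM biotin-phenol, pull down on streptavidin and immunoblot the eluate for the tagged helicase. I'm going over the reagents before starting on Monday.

That concentration would bother me if I were recovering granule transcripts, because it holds RNA yield down. I would then want 5 mM biotin-aniline, as extra biotin-phenol costs RNA specificity. My readout, though, is an immunoblot of the helicase itself. This is protein labeling, which the standard dose suits. I'll follow the sheet, loading 0.5 mM biotin-phenol for 30 minutes, giving 1 mM peroxide for a minute and quenching. Then I'll compare mutant and wild-type capture, each normalized to its input, against the cytosolic control.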